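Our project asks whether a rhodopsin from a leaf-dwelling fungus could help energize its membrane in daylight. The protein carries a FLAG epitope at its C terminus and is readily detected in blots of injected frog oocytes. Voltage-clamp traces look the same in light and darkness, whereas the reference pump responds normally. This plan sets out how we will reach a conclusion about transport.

Retesting with two new constructs comes before any negative verdict, because even a small C-terminal epitope can eliminate photocurrent. One will retain the native, untagged end. Since that version may traffic poorly, the other will carry an N-terminal leader (rat gastric H+/K+-ATPase β-subunit residues 1–105) and the Kir2.1 Golgi trafficking signal between rhodopsin and tag. Support comes from essentially one algal protein, so we will check both against the FLAG clone in shared oocyte batches. Recovery after tag removal alone will implicate FLAG. Continued silence will require another assay using untagged protein.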